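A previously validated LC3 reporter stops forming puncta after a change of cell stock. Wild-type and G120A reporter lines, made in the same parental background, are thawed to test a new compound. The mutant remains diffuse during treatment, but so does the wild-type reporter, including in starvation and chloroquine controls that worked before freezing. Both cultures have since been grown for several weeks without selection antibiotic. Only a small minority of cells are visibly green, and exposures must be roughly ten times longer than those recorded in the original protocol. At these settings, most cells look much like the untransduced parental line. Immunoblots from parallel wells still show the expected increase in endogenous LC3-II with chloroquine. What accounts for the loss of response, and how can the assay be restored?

The cultures have almost certainly lost reporter expression. Few green cells, tenfold longer exposures and a resemblance to the parental line mean that most of the recorded signal is autofluorescence. The endogenous LC3-II response shows that lipidation still works. G120A should remain diffuse in the starvation and chloroquine controls because it cannot be lipidated, but at this expression level neither line says anything about the compound.

Weeks without selection probably allowed low or nonexpressing cells to take over, or the promoter to become silenced. Confirm the loss by flow cytometry against parental cells, or by a GFP immunoblot for the fusion at about 45 kDa. If expression is unexpectedly normal, check the lamp and filters with a known fluorescent sample.

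The best fix is to thaw the earliest validated vials of both lines, allow a day or two for recovery, and restore the original antibiotic concentration, with parental cells as a kill control. Check fluorescence in the first few days, since a dim fresh thaw suggests that the stock had deteriorated before freezing.

If no good vials remain, reselect for one to two weeks or sort the green minority, using the same moderate brightness gate for both lines. Avoid the brightest cells, where diffuse signal and aggregates confuse scoring. Resistant cells can stay dark, especially when resistance has its own promoter. If that happens, or expression fades again, transduce fresh parental cells, preferably using an EF1α or PGK promoter if the original was CMV.

Before retesting the compound, confirm at the original exposure that two hours of starvation and two to four hours of 50 µM chloroquine produce puncta with wild type but not G120A. Then bank plenty of mycoplasma-negative vials, maintain selection and return to a fresh vial about every ten passages. In the meantime, the compound can be tested in parental cells by endogenous LC3 staining and immunoblotting, with and without chloroquine.

If the compound recruits only wild type in the restored lines, test both reporters in ATG5-knockout cells, with and without compound, before concluding that recruitment requires lipidation. With some stimuli, G120A stays diffuse in parental cells yet forms puncta in knockouts, possibly because endogenous lipidated LC3 is no longer there to outcompete it.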